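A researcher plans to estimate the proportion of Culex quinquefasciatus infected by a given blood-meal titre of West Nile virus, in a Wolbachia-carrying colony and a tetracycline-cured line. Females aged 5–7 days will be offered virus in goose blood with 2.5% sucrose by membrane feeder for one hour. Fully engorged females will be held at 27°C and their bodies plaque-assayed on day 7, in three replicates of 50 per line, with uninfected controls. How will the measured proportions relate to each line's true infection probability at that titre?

The measured proportions should be essentially unbiased estimates of each line's probability of infection after a full meal at that titre, differing from the true values mainly through sampling error.

The virus does lose infectivity in warm blood, but this takes place over hours, and most females that feed do so early. Any loss within one hour should be a small fraction of a log unit, comparable to titration error, whereas large changes in infection rate generally require severalfold to tenfold changes in dose. Both lines also experience the same feeding period.

Selecting fully engorged females keeps the ingested volume similar. By day 7 the meal has been digested, so plaques represent established infection, and replication has usually raised body titres well above the detection limit.

With 150 females per line, the 95% confidence interval will be roughly ±8 percentage points near 50% infection and narrower towards the extremes. It will be somewhat wider if the three replicates differ appreciably.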